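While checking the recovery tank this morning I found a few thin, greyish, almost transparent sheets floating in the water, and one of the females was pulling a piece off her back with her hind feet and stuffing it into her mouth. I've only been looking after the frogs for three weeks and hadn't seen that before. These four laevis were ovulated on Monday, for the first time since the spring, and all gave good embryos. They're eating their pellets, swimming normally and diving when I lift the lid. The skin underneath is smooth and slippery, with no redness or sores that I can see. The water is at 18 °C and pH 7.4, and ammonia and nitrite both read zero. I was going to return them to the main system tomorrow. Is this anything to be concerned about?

No, that's normal shedding. Healthy laevis regularly shed their outer skin in thin sheets, push it off with their feet and eat it. It's often more noticeable after handling, and easier to spot in a small recovery tank. Their behaviour, skin and water all sound fine.

Net out any leftover pieces and return them tomorrow as planned, noting Monday's date so they get their usual rest of about three months. Just check that they've finished laying first, so eggs don't foul the main system.

In future, tell the facility manager or vet if you see constant heavy shedding, rough or reddened skin, sores, cottony patches, bloating, or a frog that is sluggish or off her food.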